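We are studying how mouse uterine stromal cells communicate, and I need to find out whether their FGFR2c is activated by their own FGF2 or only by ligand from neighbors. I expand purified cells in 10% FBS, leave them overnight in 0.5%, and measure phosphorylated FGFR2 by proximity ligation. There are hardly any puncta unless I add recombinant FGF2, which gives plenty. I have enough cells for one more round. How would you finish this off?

Spend that round testing the cells in their normal growth medium. A night in low serum can turn down FGF2 production while leaving the receptor responsive, so even self-stimulating cells could give your result. Support for this comes from a single endometrial cancer line, and results in other cells are mixed, so test it directly in your stroma.

Divide the wells between fresh 10% FBS, your primary condition, and 0.5% FBS for 16 hours. Within each, compare vehicle and 10 ng/mL FGF2, with and without 300 nM infigratinib, over the last 30 minutes. Keep 5 µg/mL heparan sulfate in all wells. Above all, reserve untreated wells at both serum levels for FGF2 staining, and read that against puncta per nucleus.

Cellular FGF2 with inhibitor-sensitive basal signal suggests a loop, and losing both in low serum suggests starvation interrupted it. Include full-serum wells with FGF2 neutralization and FGF2 knockdown, each with its matched control, to separate the cells' contribution from the serum's. Your earlier negative is credible only if FGF2 survives starvation.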